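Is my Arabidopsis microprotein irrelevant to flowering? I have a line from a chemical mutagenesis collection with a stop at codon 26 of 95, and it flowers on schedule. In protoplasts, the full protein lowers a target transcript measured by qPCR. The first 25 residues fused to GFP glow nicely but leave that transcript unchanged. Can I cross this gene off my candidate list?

Best answer: You cannot yet, because your plants may still make a working peptide. Fluorescence shows that the fusion accumulates, but GFP is nearly ten times the length of your fragment. Even a short epitope can abolish the activity of a peptide this size, so a smaller tag would not settle things either.

What you most need is a comparison between the bare codon 26 allele and an allele that yields no peptide. Check for downstream in-frame starts, and use a codon 2 stop if there are none. Otherwise, remove all the starts.

Transfect both, alongside wild type and empty vector, ideally into protoplasts lacking the gene. Convert the qPCR results to normalized linear expression and calculate (null − mutant)/(null − wild type). A result close to zero supports loss of repression, while one or thereabouts indicates retention.

Next, score flowering in true null plants, sparing any overlapping gene. If they flower normally, cross it off for those conditions. If only they are abnormal, test rescue with the untagged fragment.

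The precedent is just one plasmid-expressed protein, so your line may well prove null.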